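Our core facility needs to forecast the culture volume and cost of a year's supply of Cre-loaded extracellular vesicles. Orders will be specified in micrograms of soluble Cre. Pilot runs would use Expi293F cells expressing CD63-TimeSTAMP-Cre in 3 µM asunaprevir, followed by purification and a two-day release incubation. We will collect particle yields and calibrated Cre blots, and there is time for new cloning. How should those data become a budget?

The forecast will rest on free Cre measured at isolation in drug-free runs. The proposed process cannot support a useful budget, because vesicles made in asunaprevir contain almost exclusively tethered Cre, and the release incubation frees no more. Counting that fusion as future product would promise customers material that never appears.

Since cloning is possible, the production construct will join CD63 to Cre through the Synechocystis DnaB mini-intein with C1A and S155D, which loads more free Cre than TimeSTAMP. Until it is ready, TimeSTAMP runs will proceed without asunaprevir. Both will be harvested at about 48 hours. Both leave some fusion that does not cleave after isolation, and that band will earn no credit in the forecast.

For each run, yield per liter equals free Cre per particle multiplied by purified particles per liter of culture. Required volume equals ordered Cre divided by that yield, and cost equals volume multiplied by the full processing cost per liter.

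We will budget early orders on the drug-free TimeSTAMP yield and later orders on the intein yield, with no incubation days scheduled.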